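Gene deletion in mycobacteria is meant to reveal whether cells can live without a gene. But a mutant must also arise, compete and survive selection, which may explain why some healthy mutants are never recovered directly.

Screening drugs against the parasite Theileria by host-cell growth has a related weakness: parasites can dwindle while their hosts keep dividing, possibly sustained by those left. Both methods overlook true cases by requiring a further outcome.

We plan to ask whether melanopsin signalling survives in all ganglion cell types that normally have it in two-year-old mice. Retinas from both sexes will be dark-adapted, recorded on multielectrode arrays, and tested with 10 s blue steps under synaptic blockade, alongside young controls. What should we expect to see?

Spiking in isolation is our equivalent of mutant recovery or host arrest. Weak melanopsin currents probably fall short of it at any age. Even young retinas may reveal only a third of candidates, probably mostly M1, so decline in other types could pass for preservation. Evidence across laboratories is inconsistent, so check in both age groups.

1. Before drugs, interleave 10 s steps of cone-matched, melanopsin-high and melanopsin-low spectra, both saturating rods.
2. Score extra late firing to the high spectrum (p < 0.0025), provided onset shows no matching increase.
3. Run blockade, and estimate both tests' false positives in melanopsin knockouts.
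4. Compare ages using units that pass either test, since each can find cells the other misses.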